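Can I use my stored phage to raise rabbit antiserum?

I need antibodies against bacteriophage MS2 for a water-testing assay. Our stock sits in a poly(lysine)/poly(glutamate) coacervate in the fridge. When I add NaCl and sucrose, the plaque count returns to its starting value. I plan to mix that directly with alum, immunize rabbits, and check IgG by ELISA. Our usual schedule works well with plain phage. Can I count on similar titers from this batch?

I would plan for lower titers, and use plain phage if antiserum is all you need. Plaques show that the phage can infect bacteria, but say little about what B cells will see. Your mixture still contains both polypeptides. They might shield epitopes or take up space on the alum, so do not count on poly(lysine) as a bonus adjuvant. The salt and sucrose might hinder alum too.

The evidence is slim, the cause is unsettled, and applying it to MS2 in rabbits is an extrapolation. Here is how to check.

1. Look for surviving droplets by microscopy at the concentration you will inject. Good plaque recovery does not prove that they dissolved. Measure antigen in both the droplets and the surrounding liquid.
2. Test an existing anti-MS2 antibody against equal capsid concentrations of plain and recovered phage in solution. A drop in binding points toward shielding.
3. Spin down each alum mixture. The bound fraction is 1 − (supernatant antigen / total antigen), and a decrease with polypeptides points toward competition. Spin a tube without alum too, because droplets can pellet by themselves.
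4. Put most of your effort into an unheated animal pilot. Use plain phage in buffer, plain phage in release solution, the latter plus polypeptides, and recovered phage, all at the same antigen and alum doses. Each comparison adds one factor. Include a polypeptide-only group. If you can, repeat without alum, since a remaining deficit means alum is unlikely to be the whole explanation.
5. Run serum dilution series against intact plain phage. Calculate the recovered-to-plain ratio of geometric mean titers, and accept the batch only if the lower confidence limit beats a cutoff you set in advance.

If it falls short, you could strip out the polymers before adding alum, or try shorter or charge-patterned ones. Neither fix has been validated, so judge it by the antibodies you get.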